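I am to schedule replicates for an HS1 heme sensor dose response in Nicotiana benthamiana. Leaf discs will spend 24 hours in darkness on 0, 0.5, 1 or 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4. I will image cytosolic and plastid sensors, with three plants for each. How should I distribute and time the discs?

This is a soak aimed at targets inside tissue. If the compound can't get through, replication will only give me a precise underestimate. Gently isolated leaf hairs stay misleadingly pale in a brief pectin stain, probably because intact walls slow the dye. Hemin baths can likewise leave this kind of sensor unmoved, probably through poor uptake, though labs disagree and I would check if using hemin.

But my bath contains ALA, which feeds the plant's own pathway and raises labile heme in both compartments under these conditions. Nor am I relying on nuclei, which barely respond.

The ordinary design will do. I'll spread each plant's age-matched discs across all four doses, stagger the starts to keep exposure at 24 hours, and count plants as replicates. Against each compartment's mock, I expect EGFP/mKATE2 to fall with dose.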